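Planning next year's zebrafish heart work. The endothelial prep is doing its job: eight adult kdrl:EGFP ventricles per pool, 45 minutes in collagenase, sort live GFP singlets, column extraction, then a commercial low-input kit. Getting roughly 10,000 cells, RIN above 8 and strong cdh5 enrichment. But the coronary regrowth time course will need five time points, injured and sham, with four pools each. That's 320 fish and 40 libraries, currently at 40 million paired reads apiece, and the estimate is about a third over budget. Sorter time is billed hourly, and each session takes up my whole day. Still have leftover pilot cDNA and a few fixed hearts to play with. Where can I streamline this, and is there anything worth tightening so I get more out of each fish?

I'd cut sequencing depth first and keep all four replicates. Around 15 to 20 million read pairs is usually ample for gene-level analysis. Downsample any pilot reads, or sequence the leftover cDNA, to confirm that. You can always top up later. Use that cDNA to test half-volume library reactions too, then get a new quote, as those changes may close the gap.

Next, stagger injuries so several time points are harvested together. Eight pools per session would mean five sorting days, if a colleague helps dissect and cells aren't left waiting. Balance injured and sham within days, and spread each time point across sessions. Sort into lysis buffer, freeze at −80°C and extract in balanced batches.

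To get more from each fish, check the strainer for undigested green tissue, then pilot four ventricles per pool. About 5,000 cells is comfortable for most low-input kits and would halve your fish, though smaller pools average out less injury variation. Keeping only early, middle and late shams saves another eight libraries, but I'd do that last because it sacrifices matched controls.

The main thing to tighten is cell identity, since kdrl labels endocardium as well as coronary vessels and cdh5 won't distinguish them. Section your fixed hearts to judge how much GFP is endocardial. If it dominates, consider a coronary-enriched reporter. Taking only the injured apex and border also concentrates the response, but you'd probably need to keep the larger pools.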